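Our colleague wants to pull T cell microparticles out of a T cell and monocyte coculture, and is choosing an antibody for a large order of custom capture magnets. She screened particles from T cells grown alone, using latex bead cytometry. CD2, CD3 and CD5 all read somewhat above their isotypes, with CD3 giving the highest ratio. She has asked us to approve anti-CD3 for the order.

The order should wait, because the screen may have ranked the antibodies by stickiness. Each can outshine its isotype on particles that lack its target. Magnets chosen that way might recover little, or collect monocyte particles too.

She should first verify that her monocytes lack all three antigens, and preferably add a second negative cell type. She should then grow each type separately without serum, isolate particles identically, and stain equal quantities with each candidate, holding conjugate and concentration constant across sources.

For each antibody, the useful number is the T cell particle signal less the negative particle signal. Only candidates whose margin repeatedly exceeds the variability of the negatives belong on the shortlist.

Each also needs a tube of blocked latex beads alone, since blocking does not always prevent antibody uptake. If that tube stays bright, she can try staining and washing particles before attaching them, still including the negative particles.

Finally, she should check capture on a small scale with each separate preparation. Staining particles of known origin does not guarantee selectivity in a mixture.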